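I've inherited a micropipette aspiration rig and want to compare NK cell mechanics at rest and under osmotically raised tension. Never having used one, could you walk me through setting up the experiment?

I'd measure cortical tension by finding the suction that draws a hemispherical tongue into the pipette, comparing isotonic and swollen cells. This reports cortex and membrane together, so you'd need tether pulling to get closer to membrane tension itself, which swelling may not raise.

Check the rig first. Fill the reservoir and tubing with degassed water and clear every bubble, since bubbles and leaks cause most drift. Lowering the reservoir by 1 mm gives 9.8 Pa, and you'll want steps of a few pascals. Calibrate the camera with a stage micrometer at 60x or higher.

NK cells are about 7 to 10 µm across, so make flat-ended pipettes of 2.5 to 3 µm inner diameter. Backfill with filtered medium and treat pipette and chamber with 1% BSA for 30 minutes to prevent sticking. Use HEPES-buffered medium at one temperature, covering open edges with mineral oil against evaporation. Before each cell, find zero pressure by adjusting the reservoir until a speck near the tip stops moving.

Pick up a round cell at about 10 Pa, then increase by 5 to 10 Pa every 20 to 30 seconds until tongue length equals pipette radius. Tension is T = ΔP/[2(1/Rp − 1/Rc)], where Rp is the pipette's inner radius and Rc is the radius of the cell outside it. With radii of 1.5 and 4 µm, 30 Pa gives 36 pN/µm. Tens of pN/µm is reasonable for resting leukocytes.

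Pilot the osmotic step next. Swelling at 200 mOsm needs at most about 30% more area, which leukocyte surface folds may supply at nearly constant tension. This varies with cells and conditions, so test 200, 150 and 100 mOsm, checking dye exclusion and ideally pulling tethers before and after. Without a measured rise, describe the cells only as swollen.

Compare about 300 mOsm with the mildest dilution that raises tension, keeping salts constant and varying mannitol. Measure within a fixed window, say two to ten minutes after the change, and record diameter, because lymphocytes regulate their volume back down. Aim for 15 cells per condition from each of three donors, using fresh aliquots, alternating the order and scoring blebbing cells separately.

If the threshold is hard to judge, apply a fixed step of a few hundred pascals and compare tongue length over time instead. Practise on Jurkat cells first, and pull plenty of spare pipettes.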